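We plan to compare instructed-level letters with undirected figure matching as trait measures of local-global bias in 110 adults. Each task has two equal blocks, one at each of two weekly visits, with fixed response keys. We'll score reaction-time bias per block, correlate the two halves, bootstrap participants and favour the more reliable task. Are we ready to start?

Correlating halves makes me ask what they share, because a common influence goes uncounted as error. Bootstrap dates for an evolutionary lineage look too precise for that reason, since all inherit one alignment.

For these tasks, the danger requires halves from the same sitting. A temporary state then probably boosts the letters' consistency to around 0.7 although they retest at 0.3-0.4, so they can outrank matching, which may retest near 0.7 despite a weak, noisy split-half.

Your halves fall a week apart. Their correlation is already a retest correlation, and day-to-day change counts against each task as it should. Run the plan as written, and choose using those correlations and their intervals.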